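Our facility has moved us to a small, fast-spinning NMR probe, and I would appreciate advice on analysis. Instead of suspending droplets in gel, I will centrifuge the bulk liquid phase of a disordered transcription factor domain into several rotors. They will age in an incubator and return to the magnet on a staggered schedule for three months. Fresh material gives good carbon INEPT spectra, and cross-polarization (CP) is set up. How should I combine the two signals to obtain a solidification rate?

The standard approach is to fit falling INEPT and rising CP with one shared rate, but that assumes each mobile molecule always contributes the same signal. Over weeks, INEPT can grow and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster. This can happen in a bulk phase too, so you need two independent curves.

1. Measure both spectra as soon as each rotor is packed and repeatedly over two days. Leave the CP intercept free, because rigid material can be there within hours.
2. Fit the early slopes separately, and report the CP slope, normalized to its two-day signal, as the apparent rate of solid growth. INEPT losses need not match it, possibly because some solid comes from protein that neither experiment sees.
3. Allow INEPT to rise later. Compared with dispersed droplets, bulk material may show hardly any dip, a smaller rise and slower CP growth, perhaps because it has less surface.
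4. Keep returning after CP flattens, since the liquid may still be changing. Hold spinning rate and sample temperature constant, reference each rotor to itself, and allow about 10% uncertainty between sessions.
5. Follow linewidths alongside integrals. Narrower peaks and newly resolved J multiplets suggest faster motion.
6. Measure the proton and carbon transverse relaxation times, T2H and T2C, from the first session onward. Calculate corrected area = INEPT area / exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays on each nucleus. Use this approximate value to compare mobile populations, because a raw increase does not show that solid has dissolved.
7. Run gels on supernatants from parallel samples. Fragments suggest proteolysis, while a strengthening intact band suggests dissolution. Confirm also that the condensed phase persists.

The evidence is narrow and results differ between labs, so use your first rotor to check whether a rise occurs, and when.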